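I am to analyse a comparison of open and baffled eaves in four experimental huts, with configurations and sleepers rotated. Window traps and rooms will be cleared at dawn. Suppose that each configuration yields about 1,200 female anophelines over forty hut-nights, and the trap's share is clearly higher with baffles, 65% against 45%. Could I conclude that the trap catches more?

An unusually attractive sleeper is the obvious worry, but rotation spreads that person across both configurations.

I'm more interested in the divisor, since a percentage can climb simply because treatment shrinks the total beneath it. Baffles may keep mosquitoes out, leaving fewer in the room and raising the trap's share without adding to its catch. Reports of this are mixed, so each trial has to be checked against its own counts.

For that explanation to work, the total must fall. Mine would be 1,200 either way, for equal effort. The percentages therefore mean 780 trapped against 540, with the room's loss matched by the trap's gain. I would report the shares and totals as usual, conclude that the trap caught more with baffles, and offer diversion as a plausible reason.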